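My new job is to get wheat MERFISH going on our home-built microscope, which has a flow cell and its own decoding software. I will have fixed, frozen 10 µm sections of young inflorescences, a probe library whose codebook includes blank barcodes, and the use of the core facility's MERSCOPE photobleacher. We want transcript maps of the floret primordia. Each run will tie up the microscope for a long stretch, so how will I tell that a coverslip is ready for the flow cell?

Most people would start by leaving the sample in clearing buffer until it disappeared, as with animal tissue. That would have me putting off runs for the wrong reason. Young wheat inflorescence sections prepared like mine are still visible after days of clearing, and on the MERSCOPE they give good data in that state. Probably the cell walls are what shows, as protease and detergent leave cellulose intact.

So I will work to a timetable.

1. I will mount more sections than I need, because transcript capture differs between replicates.
2. Before hybridizing, I will view autofluorescence in the DAPI channel, treat the sections in 70% ethanol in the photobleacher for 3–8 hours, and view them again with unchanged settings.
3. Once they are hybridized and embedded in gel, I will give them one day at 47 °C in clearing buffer containing proteinase K.
4. They will then spend one to four days at 37 °C in clearing buffer without enzyme, depending on when the microscope is free.
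5. On imaging day I will look at the background again, adding 3 hours of photobleaching only if it is still high.
6. I will stain with DAPI and PolyT, make sure the nuclei are labeled, and image, leaving the choice of sections until I have counts.

Is this sure to work? I can rely on this tissue not needing transparency for usable MERSCOPE data. Our optics and decoding are different, so on our microscope the routine is something to try in a pilot. Nor will low background and stained nuclei promise success, since neither tells me whether the RNA is intact.

In that pilot I will compare detections per gene barcode with detections per blank barcode, which has no RNA target. If the expected genes stand far above the blanks, I will put the remaining coverslips through on the same timetable.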